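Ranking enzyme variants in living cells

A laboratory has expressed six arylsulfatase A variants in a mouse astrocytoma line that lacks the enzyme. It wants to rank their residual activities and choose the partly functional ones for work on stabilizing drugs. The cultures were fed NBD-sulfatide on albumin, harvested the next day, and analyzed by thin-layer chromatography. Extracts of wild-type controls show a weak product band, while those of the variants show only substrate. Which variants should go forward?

Calling all six inactive could discard the very variants being sought. Albumin delivers sulfatide inefficiently, and most fluorescent products leave the cells, so slow turnover is easily missed.

Repeat the loading with a cationic carrier, which probably binds the anionic lipid as it binds DNA. Expect three to four times the uptake. For each subconfluent 35 mm dish, dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to phenol red-free medium. Incubate for 6 hours at 37 °C, wash, and chase for 18 hours.

Apply the chase medium to a conditioned C18 column, wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry. Run the redissolved lipids beside standards in chloroform/methanol/acetic acid (190:9:1). Rank the variants by released products relative to deficient and wild-type controls, checking for galactosylceramide because fatty acid alone does not prove activity.

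Evidence for the uptake gain is limited, so first compare both carriers for viability and cell-associated substrate per milligram of protein.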